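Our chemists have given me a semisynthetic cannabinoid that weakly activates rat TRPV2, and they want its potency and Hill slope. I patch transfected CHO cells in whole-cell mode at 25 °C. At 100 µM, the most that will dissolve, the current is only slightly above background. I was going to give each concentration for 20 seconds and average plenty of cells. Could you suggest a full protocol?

Averaging will reduce noise, but it cannot correct currents measured before they finish rising. You need a larger response and a faster one. One strong heat activation sensitizes rat TRPV2, although responses at 25 °C can still be far from steady minutes later. The essential combination is to prime once and then stay warm.

1. Prepare calcium-free solutions with 5 mM EGTA in the bath and 10 mM in the pipette. Use each coverslip for only one recording, because nearby cells also feel the heat.
2. Break in at 25 °C and clamp at −70 mV with no compound present.
3. Raise the temperature once to about 60 °C at 5 °C/s. Verify a sharp increase in inward current around 55 °C. Do not count on 2-APB to replace this step.
4. Lower the perfusate to 42 °C, which is below the heat activation threshold, and maintain it throughout.
5. Switch the holding potential to 0 mV. Every second, ramp from −100 to +100 mV at 0.4 V/s, and collect a stable baseline.
6. Perfuse 10, 30, 60 and 100 µM in order, letting the plateau decide when you move on. Add concentrations where your pilots change most.
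7. Repeat the same heating with vehicle alone and with untransfected cells to expose drift and leak.
8. Subtract the baseline from step 5. Fit I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill slope, treating −100 and +100 mV separately.

Four concentrations barely constrain three parameters. If the curve is still climbing steeply at 100 µM, tell the chemists that potency is unresolved. Otherwise, give them an apparent EC50 for heat-primed channels at 42 °C.

The evidence for this procedure is limited, and 42 °C is a practical choice that has not been optimized. Check in your first cells that your compound really reaches a plateau.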